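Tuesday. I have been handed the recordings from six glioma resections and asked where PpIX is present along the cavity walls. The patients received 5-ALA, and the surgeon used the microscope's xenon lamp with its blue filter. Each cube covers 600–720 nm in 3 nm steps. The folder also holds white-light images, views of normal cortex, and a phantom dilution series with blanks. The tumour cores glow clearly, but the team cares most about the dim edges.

At dim edges, the background model will matter most. My instinct is a decaying autofluorescence tail, but filtered xenon also leaks light that reflects back and strengthens with wavelength. Some pixels may therefore slope upward. Forbidding that would push the leak into my residuals and amplitudes, and probably shrink PpIX, since its main peak sits in the shorter half of the window.

So I will use five or so columns per pixel: PpIX, its photoproducts, a constant, and (λ − 660)/60. Only the fluorophores get a lower bound of zero. The slope can have either sign.

Next I need to decide what counts as present. Blood hides fluorescence, so each pixel should be judged against its own error. From s²(AᵀA)⁻¹, with residual variance s² and design matrix A, I get the 99.99% half-width h of the PpIX amplitude a. Opacity becomes max(0, 1 − h/a), with zero amplitudes transparent.

A line is not proven optimal, so I will inspect residuals in cortex, blanks and glare. The dilutions must exceed a contrast-to-noise ratio of three against their blanks before I call them detected.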